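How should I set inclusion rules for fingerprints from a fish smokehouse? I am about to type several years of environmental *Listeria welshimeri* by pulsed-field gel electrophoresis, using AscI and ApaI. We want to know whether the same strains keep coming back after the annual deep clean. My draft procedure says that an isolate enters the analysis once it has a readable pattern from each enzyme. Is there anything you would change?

I would change that entry rule. In dairies, certain *L. innocua* give good AscI patterns but no usable ApaI pattern, most likely through some feature of the strains themselves. They include common types that recur for years, so a rule like yours hides long-term residents. With another species and another food, treat this as something to look for.

Make a table of ApaI failures against AscI type and run. Before altering the typing scheme, prepare fresh, well-washed plugs from a few failures and digest them with each enzyme, next to a control that ApaI reliably cuts. If the control fails, sort out the procedure and try again. If your isolates now cut, stay with both enzymes and use fresh plugs.

If they alone still fail ApaI, try AscI typing for the collection first, noting "ApaI non-typeable" where it applies. Two isolates sharing that note need not be the same strain. Compare your recurrence lists with and without them.

Rewrite the rule to admit every good AscI pattern, with combined pulsotypes wherever both enzymes work.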